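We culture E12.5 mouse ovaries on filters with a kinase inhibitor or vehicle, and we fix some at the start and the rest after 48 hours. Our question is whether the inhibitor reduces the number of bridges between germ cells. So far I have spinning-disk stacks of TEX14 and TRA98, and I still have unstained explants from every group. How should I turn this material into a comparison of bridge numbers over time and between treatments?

A TEX14 count is the number of bridges multiplied by the fraction that have acquired TEX14. In vivo, that fraction climbs from about half at E12.5 to roughly 90% at E14.5. Your controls could therefore seem to gain bridges simply by maturing, and an inhibitor that only delayed maturation would seem to reduce their number.

Stain the spare explants for RacGAP, TEX14 and TRA98, with a membrane marker if possible. Image at z-steps of 0.5 µm or less. With TEX14 switched off, count RacGAP rings or bars linking two germ cells (B), excluding midbodies and remnants by their position in three dimensions. Count germ cells (N) in that volume. Only then record how many of those bridges have any TEX14, including patches (T).

Test the inhibitor's effect on B/N for bridge number and on T/B for maturation. The in vivo fractions are thinly documented and may not hold in culture, so measure T/B in every group. Label the counts from your existing stacks "TEX14-positive bridges."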